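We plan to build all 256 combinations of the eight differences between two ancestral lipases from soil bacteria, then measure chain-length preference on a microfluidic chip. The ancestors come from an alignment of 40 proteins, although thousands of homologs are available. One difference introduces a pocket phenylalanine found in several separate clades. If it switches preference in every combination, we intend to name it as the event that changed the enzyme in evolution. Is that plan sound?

Every difference between two reconstructed ancestors is an inference from the chosen sequences, alignment, tree and model. The required check follows from that.

1. A historical cause must both produce the shift and arise on the shift's branch.
2. The chip measures only the first property. All 256 variants inherit the same inferred list, so they cannot verify it.
3. That list can change. In plant methyltransferases, an effective, recurring substitution can leave the branch under denser sampling while the shift remains. Merging of independent gains in sparse samples is the likely reason, though alignment, tree or model could contribute. For lipases, this is a risk to check.
4. Timing therefore needs its own test. Add all available homologs, rerun the pipeline unchanged, read the site's posterior probabilities at both nodes and count its origins. Repeat with the original 40, a few random subsets, and another plausible tree or model.

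The plan alone can establish only sufficiency, so do the computing before ordering the library. Call an effective phenylalanine a likely cause if it stays with one origin, revise the library if it moves later, and report unresolved timing if placement is unstable.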